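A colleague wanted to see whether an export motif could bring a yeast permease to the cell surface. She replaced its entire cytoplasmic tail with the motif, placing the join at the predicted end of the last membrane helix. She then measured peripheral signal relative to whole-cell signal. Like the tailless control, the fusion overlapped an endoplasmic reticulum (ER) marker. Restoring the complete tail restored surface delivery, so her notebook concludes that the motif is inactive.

Review: The conclusion is premature. The complete tail also returns any membrane-flanking lysine or arginine, whose absence can leave a helix poorly seated and a functional motif ineffective. She should check whether she deleted one and, if so, reinstate just that residue in both the tailless control and the fusion. Export only when residue and motif are combined would point to the junction. She should keep the ER marker, because yeast cortical ER resembles surface staining. The precedent is a single mammalian receptor, but two extra constructs will test whether it applies here.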